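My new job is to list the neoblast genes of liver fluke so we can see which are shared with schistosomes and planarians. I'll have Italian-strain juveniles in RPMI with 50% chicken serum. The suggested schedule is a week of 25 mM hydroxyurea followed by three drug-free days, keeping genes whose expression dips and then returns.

That last criterion could make shared genes look absent from fluke neoblasts. Three days after this treatment the worms will be growing, but EdU-labelled nuclei will still be scarce, so size gives me no reason to expect returning transcripts. I would need both labelling and the presumed markers *nanos* and *ago-2* to recover before demanding that of anything else. I'll build my list from worms cultured with and without serum instead. Since that also picks up general growth genes, I'll take into the species comparison those that co-localise in situ with a 24-hour EdU pulse.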